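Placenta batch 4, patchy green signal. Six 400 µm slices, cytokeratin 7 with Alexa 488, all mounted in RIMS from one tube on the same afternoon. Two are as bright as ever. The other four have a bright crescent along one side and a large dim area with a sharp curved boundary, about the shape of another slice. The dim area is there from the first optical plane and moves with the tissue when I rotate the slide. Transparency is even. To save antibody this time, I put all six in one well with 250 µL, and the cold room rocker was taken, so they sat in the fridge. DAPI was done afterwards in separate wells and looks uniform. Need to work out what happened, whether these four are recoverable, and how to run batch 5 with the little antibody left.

The slices almost certainly stacked in the unrocked well, so antibody reached only the exposed crescents. The two bright ones probably lay free or on top. A slice-shaped shadow from the first plane, with even transparency and uniform DAPI from separate wells, fits that neatly. The four should be recoverable, since the covered areas are simply understained.

I'll try the rescue on one before committing more antibody:

1. Wash out the RIMS with several changes of PBS, leaving the last overnight, then reblock for two hours in my usual detergent buffer.
2. Restain alone, rocking, at the dilution and duration that worked for batches 1 to 3. If the stain is indirect, I'll repeat both antibodies, since either could have been excluded.
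3. Wash, return to RIMS and compare the former shadow with the crescent through the full depth. If it fills in, the other three follow. If only the surfaces recover, I'll extend incubation by two days.

Rescued slices should serve for morphology, but I'll exclude them from intensity comparisons because the crescents will have been stained twice. If antibody won't cover both jobs, batch 5 comes first, and these can wait in PBS with 0.02% azide, dark at 4°C.

For batch 5, I'll save on volume while keeping the proven concentration:

1. Give each slice its own 48-well position or round-bottomed 2 mL tube, with roughly 100 to 150 µL. A trial with plain buffer will show the minimum that keeps it covered and moving.
2. Seal against evaporation and book the rocker. Failing that, I'll use a room temperature shaker with azide in the buffer, or swirl and turn the slices twice daily.
3. Keep the used antibody for the rescues, allowing for some depletion.

If 250 µL is all I can make up, I'll stain two slices properly and hold the rest until more arrives.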